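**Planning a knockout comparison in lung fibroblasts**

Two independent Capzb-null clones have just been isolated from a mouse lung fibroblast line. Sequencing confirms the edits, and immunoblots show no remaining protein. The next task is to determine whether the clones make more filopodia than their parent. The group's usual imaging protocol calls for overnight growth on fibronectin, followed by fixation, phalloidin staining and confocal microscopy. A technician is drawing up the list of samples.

The most important addition to the protocol is a pair of weakly adhesive surfaces. Fibronectin alone invites a false negative, because null fibroblasts can respond to it with abundant stress fibers and adhesions while showing ordinary filopodia numbers.

1. Make bare glass and poly-L-lysine the main conditions, retaining fibronectin (20 µg/mL, one hour) for comparison. Three lines on three surfaces give nine sparsely seeded samples, all in the same serum.
2. Inspect them at 3, 6 and 18 hours, treating these times as unvalidated starting points. Select the first with all lines attached and parental spreading steady, since secreted matrix gradually makes glass more adhesive.
3. Apply prewarmed 4% paraformaldehyde for 20 minutes without dislodging loose cells.
4. Label actin and vinculin, then acquire stacks. Check for saturation, because null cells may be several times brighter.
5. Score filopodia number and length, and compare the null-minus-parent differences across surfaces.

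On the weaker surfaces, use time-lapse recordings to tell filopodia from retraction fibers. Masking does not occur in every cell type or on every matrix, so each conclusion should specify both.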